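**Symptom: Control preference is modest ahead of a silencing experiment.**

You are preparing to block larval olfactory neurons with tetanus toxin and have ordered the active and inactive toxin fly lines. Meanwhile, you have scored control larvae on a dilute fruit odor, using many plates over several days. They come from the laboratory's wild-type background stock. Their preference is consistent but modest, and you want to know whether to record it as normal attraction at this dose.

**Assessment:** A control score can understate normal attraction when the controls express inactive tetanus toxin, which sometimes weakens behavior to a level between those of non-expressing and silenced animals. Your larvae are wild type and express neither form, so that cannot explain their modest preference.

**Action:** Average the plate scores, calculate a confidence interval, and record the result as normal attraction for this stock at this dose. You have already measured it in suitable animals, so it needs no upward adjustment or additional baseline group.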